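Can a result be perfectly repeatable and still be credited to the wrong thing?

Wheat geneticists locate markers using plants with shortened chromosomes: a marker still present should lie in the part that remains. But one standard line keeps some sequences from its lost segment, possibly elsewhere in the genome. Every replicate gives the same wrong position.

Worm researchers use a transgene to switch on egg-laying neurons with light. In two copies, for unknown reasons, it disturbs those neurons' development in some animals. Low egg counts could then be blamed on a mutation under test.

What these cases share is a stock with a property that its users never bargained for.

**Exercise**

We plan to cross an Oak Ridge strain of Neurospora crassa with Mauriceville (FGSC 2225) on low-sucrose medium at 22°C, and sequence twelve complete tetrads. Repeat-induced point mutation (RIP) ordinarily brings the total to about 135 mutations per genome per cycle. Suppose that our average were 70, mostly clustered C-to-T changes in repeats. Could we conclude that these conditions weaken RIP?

**Solution**

The comparison assumes that both stocks would otherwise give the ordinary rate. Mauriceville, valued for its polymorphisms, corresponds to the wheat line or the transgenic worm, while the culture conditions stand to take the blame. More tetrads would only repeat the error, and a strong RIP signature could come from one parent alone.

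Mauriceville is largely RIP-deficient, probably because of a natural mutation in rid. Its genome gains about 5 mutations per cycle even with a proficient partner. Averaging 5 and 135 gives 70 without any effect of the conditions.

Use flanking polymorphisms to assign each mutation to a parent, correct for detection, and divide each parent's count by twelve. Check the signature in each genome, report the proficient rate without halving it, and give Mauriceville's separately. Because proficient strains also vary widely, test the conditions by crossing the same individually verified parents under both regimes.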